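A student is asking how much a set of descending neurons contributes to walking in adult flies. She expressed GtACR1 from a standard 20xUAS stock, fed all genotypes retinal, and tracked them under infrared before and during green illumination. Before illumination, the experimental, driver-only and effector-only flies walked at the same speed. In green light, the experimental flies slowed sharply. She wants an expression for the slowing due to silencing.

Write unlit speed as N − D, where N is normal speed and D is any deficit from expressing the opsin. Lit speed is N − D − S + L, where S is the loss from silencing and L is light's own effect.

D can be substantial when an opsin with trafficking and ER-export signals is strongly expressed, which calls for lower expression. Here, unlit flies match both genetic controls, so D is effectively zero.

Keep the stock. Estimate L as the controls' lit minus unlit speed, then calculate S = unlit speed − lit speed + L.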